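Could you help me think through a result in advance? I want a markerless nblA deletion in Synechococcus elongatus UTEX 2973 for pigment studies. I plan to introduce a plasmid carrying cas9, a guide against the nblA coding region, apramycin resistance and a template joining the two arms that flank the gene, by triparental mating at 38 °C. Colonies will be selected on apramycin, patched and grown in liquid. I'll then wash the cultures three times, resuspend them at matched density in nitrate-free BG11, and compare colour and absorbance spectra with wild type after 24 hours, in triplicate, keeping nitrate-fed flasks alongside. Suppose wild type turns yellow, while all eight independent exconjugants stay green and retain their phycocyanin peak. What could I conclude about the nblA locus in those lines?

I start from what bleaching requires. NblA triggers phycobilisome degradation during nitrogen starvation, so retaining phycocyanin while wild type yellows suggests that very little functional NblA is being made.

Could apramycin have selected single-crossover integrants that merely resemble deletions? Integration is possible, but a crossover through either flanking arm leaves an intact nblA alongside the deletion allele. Those cells should still bleach, and their intact copy would remain a Cas9 target. To explain my result, integration would also have to silence that copy in all eight lines, which is unlikely.

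I also wonder about incomplete segregation, since this organism carries several chromosome copies. A substantial wild-type share should produce some bleaching, and continued cutting selects against it. A small remainder could escape a spectrum at 24 hours, but would not change the main interpretation. Residual nitrate is a weaker worry still, because identically washed wild type turned yellow.

I would conclude that all eight lines have lost nblA function, most likely through the intended template-directed deletion, and are fully or nearly fully segregated. Colour cannot establish the exact junction or the absence of plasmid. Before calling them markerless, I would sequence a PCR product made with primers outside both arms, check that an internal nblA product is absent, and confirm plasmid loss by apramycin sensitivity and cas9 PCR after growth without selection.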